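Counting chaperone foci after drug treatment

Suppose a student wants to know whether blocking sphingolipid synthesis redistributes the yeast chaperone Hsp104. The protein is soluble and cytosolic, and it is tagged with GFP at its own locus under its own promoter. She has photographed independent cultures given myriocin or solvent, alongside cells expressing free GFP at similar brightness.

Disrupting sphingolipid synthesis can drive overexpressed plasma membrane proteins into puncta, even inert anchored GFP, so specificity claims about such proteins need a control sent to that membrane. Hsp104, however, is a cytosolic protein at its native level. It places no extra load on membrane delivery, and free GFP is the appropriate comparison.

Score coded images at one threshold, calculate the fraction of cells with foci in each culture, and compare myriocin with solvent. An increase while free GFP stays diffuse supports the conclusion that treatment redistributes Hsp104.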